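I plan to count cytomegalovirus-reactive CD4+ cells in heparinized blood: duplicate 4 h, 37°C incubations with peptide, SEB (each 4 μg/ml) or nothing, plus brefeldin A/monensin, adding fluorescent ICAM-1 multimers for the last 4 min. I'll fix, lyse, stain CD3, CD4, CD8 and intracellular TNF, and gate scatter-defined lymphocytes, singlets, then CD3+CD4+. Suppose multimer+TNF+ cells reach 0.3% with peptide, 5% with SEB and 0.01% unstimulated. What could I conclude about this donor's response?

Let's ask what an event has to do to be counted. It must bind ICAM-1 through activated β2-integrin, contain TNF, and pass through the cytometer as a lone, lymphocyte-sized cell.

If this donor had no reactive cells, we would expect the peptide tubes to resemble the unstimulated ones, at about 0.01%. Could something else supply the signal? Monocytes can make TNF and bind ICAM-1, but the scatter, singlet and CD3 gates should remove them. Bystander activation is also unlikely to explain a thirtyfold rise in four hours with secretion blocked. So we can trust that there is a response.

Now what could hide responders? The activated integrin we are staining is the very molecule that T cells use to grip other cells. For four hours, responders sit among monocytes and other leukocytes bearing its ligands, and heparin leaves the divalent cations needed for adhesion available. We then fix without a dissociation step, preserving any conjugates, and our scatter and singlet gates discard them. This loss falls selectively on the cells we want. Conjugates could be a negligible share of all CD4 cells and still contain half the responders, which would halve our answer. A substantial loss is plausible here, although these numbers cannot size it. The unstimulated tube has few activated cells to lose, and SEB can give a convincing 5% while suffering the same loss.

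We can conclude that the donor has CD4 cells reactive to this cytomegalovirus peptide, but the net 0.29% counts only those recovered as singlets and is probably an underestimate. We should look for CD3+CD4+TNF+ events outside the scatter and singlet gates, and compare TNF+ frequencies in parallel tubes treated with EDTA and vortexed before fixation. EDTA also releases ICAM-1 multimers, so to keep an integrin readout we should stain first with an activation-specific antibody such as m24.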